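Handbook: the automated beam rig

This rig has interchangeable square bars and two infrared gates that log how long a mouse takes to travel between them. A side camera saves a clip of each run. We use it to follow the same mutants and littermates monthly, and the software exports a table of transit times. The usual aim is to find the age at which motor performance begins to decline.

The gates cannot tell how a mouse traveled. One that starts crawling may keep its old speed, making onset look later than it is.

1. Run several bar widths every month, widest first. The earliest difference may be confined to the middle widths or to the narrowest bar.
2. Score every clip, blind to genotype, before opening the export. Record a walk for paws on top and belly clear, a crawl for belly dragging or side clasping, and a failure for a fall, jump or rescue.
3. Divide each mouse's walks by its attempts at each width and age. Include runs that never tripped the second gate, because losing them flatters impaired mice.
4. Compare that fraction between genotypes, with mice as the unit, alongside times and slips split by style. Keeping only walks could remove the worst affected animals.
5. Check weight and wire hanging, since aging mice may crawl through heaviness or weakness.
6. Compare gate times for crawls and walks on one bar. Findings vary among labs, and some lines that crawl are also slow, so establish whether the timer misses anything in yours.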